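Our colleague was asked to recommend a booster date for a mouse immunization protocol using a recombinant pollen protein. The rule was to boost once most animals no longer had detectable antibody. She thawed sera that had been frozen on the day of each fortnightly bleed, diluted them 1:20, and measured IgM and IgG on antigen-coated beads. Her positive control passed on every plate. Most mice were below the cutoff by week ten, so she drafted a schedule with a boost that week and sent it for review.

The schedule should wait, because week ten may only mark where the assay lost sight of the antibody. These sera still contained active complement, which is thought to deposit on bound antibodies and hinder the labelled secondary. A two- to tenfold loss can turn a waning response negative and bring the booster forward. A strong control can suffer that loss and still pass.

She should take early, peak, late and naive sera and divide each in two. One half gets a single 30-minute incubation at 56°C before dilution, since more heating can harm mouse IgM. Both halves then go on the same plate in doubling dilutions from 1:20 to 1:160, with separate IgM and IgG detection. Merely rerunning untreated serum at 1:160 would be inadequate, because that can uncover abundant IgG but still miss weak IgM.

For each pair, she should calculate heated median fluorescence divided by unheated. Interference is likely if immune sera give clearly larger ratios than naive sera, or if untreated samples brighten as they are diluted. Heated samples should dim steadily, and beads without antigen should stay near background.

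She also needs new cutoffs, each being the mean plus three standard deviations of about 25 naive sera matched for treatment, dilution and isotype. Heating can raise negative readings, so keeping her old threshold could postpone the boost on false positives.

If she wants evidence of the mechanism, adding guinea pig complement to heated serum, about 4 units per 240 µL of diluted sample, should suppress the signal again.

Not every lab finds that heating helps, so her paired results must decide. If it separates weak sera from negatives better, she should rerun the entire series heated at the best dilution, probably 1:20, and only then choose the booster date. If it does not, she can keep the untreated assay.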